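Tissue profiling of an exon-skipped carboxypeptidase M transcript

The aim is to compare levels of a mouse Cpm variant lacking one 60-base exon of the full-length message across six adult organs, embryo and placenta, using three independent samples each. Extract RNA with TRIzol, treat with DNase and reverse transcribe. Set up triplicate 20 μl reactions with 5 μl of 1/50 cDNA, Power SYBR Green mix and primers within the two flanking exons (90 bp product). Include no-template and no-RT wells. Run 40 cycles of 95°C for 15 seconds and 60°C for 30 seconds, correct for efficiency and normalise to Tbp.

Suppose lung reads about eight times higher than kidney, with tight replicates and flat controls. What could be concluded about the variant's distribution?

Your flat controls argue against contamination and genomic DNA, and tight replicates show precision, but none of these tells you which splice form was amplified. Both flanking exons are present in the full-length message too. Your primers will therefore give 90 bp from the skipped variant and 150 bp from full-length Cpm, and SYBR Green reports both.

For the assay to be selective, the longer product would have to fail almost completely. A 150 bp product amplifies comfortably in 30 seconds at 60°C, and it binds more dye per molecule. If full-length message predominates, as is likely, it will supply most of your signal. Efficiency correction cannot separate the two. A melt curve might reveal a mixture, but a single peak could simply be the full-length product.

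Tbp could also vary between organs. A roughly twofold difference would alter your estimate, but it is unlikely to create the whole eightfold gap.

You could conclude that the two Cpm forms together are about eight times more abundant in lung than kidney relative to Tbp. The variant's distribution remains unknown: it could be higher, equal, lower or even absent in lung. Run the existing products on a 3% agarose gel to look for the 90 and 150 bp bands. Then repeat the profiling with a primer spanning the junction created by skipping, with only a few 3′ bases across the join, and confirm that it rejects a pure full-length template. A parallel assay with a primer inside the 60-base exon will measure the full-length form.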